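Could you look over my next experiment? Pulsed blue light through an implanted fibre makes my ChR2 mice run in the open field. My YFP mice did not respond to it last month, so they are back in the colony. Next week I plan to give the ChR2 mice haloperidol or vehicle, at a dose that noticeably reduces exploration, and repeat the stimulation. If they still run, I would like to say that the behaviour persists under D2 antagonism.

Bring the YFP mice back and give them the same haloperidol and light. Last month's test tells you only how they respond undrugged. A drug that lowers activity can change the response to visible light itself, making a blocked effect look intact, and laser-off periods will not expose this.

Give every mouse drug and vehicle in counterbalanced order, with a washout. Match power and previous light exposure, shield the connectors, and run off, on, off sessions.

For each session, subtract baseline from light-on distance per minute, avoiding percentages. Look first at whether this change differs between drug and vehicle in YFP mice. Then, for each treatment, calculate S, the mean ChR2 change minus the mean YFP change, with a confidence interval. S(drug) − S(vehicle) tests attenuation, so size your groups for that contrast using pilot variability.

You can claim persistence only if S(drug) is reliably positive. Similar rises with a wide interval leave the question open. The evidence for this artefact is limited to one raclopride dose and setup, so let your drugged controls show its size.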